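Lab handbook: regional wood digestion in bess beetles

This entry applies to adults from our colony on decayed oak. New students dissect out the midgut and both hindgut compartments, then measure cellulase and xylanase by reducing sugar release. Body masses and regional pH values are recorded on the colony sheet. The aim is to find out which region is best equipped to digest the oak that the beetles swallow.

1. Before homogenizing, slit each segment, including any peritrophic membrane, and rinse its contents into cold buffer without scraping. Midgut tissue can hold most of that region's activity, probably beyond the wood's reach.
2. Extract and assay contents and walls separately. Keep wood particles with the contents, because they carry enzyme.
3. Rank regions by luminal activity per gram of beetle, summing the hindgut compartments. Whole segments can wrongly put the midgut first.
4. Check each region's luminal share, because the evidence is limited and species differ.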